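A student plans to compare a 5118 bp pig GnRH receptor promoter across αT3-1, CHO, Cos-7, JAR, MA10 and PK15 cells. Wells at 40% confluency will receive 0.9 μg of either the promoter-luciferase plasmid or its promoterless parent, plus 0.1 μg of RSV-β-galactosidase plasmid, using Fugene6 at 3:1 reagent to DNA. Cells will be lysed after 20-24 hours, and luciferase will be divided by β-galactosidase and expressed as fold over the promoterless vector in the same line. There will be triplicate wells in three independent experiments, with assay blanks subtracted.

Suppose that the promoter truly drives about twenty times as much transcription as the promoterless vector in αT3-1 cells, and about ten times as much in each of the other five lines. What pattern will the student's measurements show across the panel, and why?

The obvious expectation is activity above the promoterless vector in every line, with αT3-1 about twice as high as the other five. Differences in transfection efficiency and RSV promoter strength could distort a direct comparison of luciferase/β-galactosidase ratios between lines. Here, however, each ratio is divided by the promoterless ratio from the same line, so those factors cancel. The insert also roughly doubles the plasmid's size, so equal masses supply about half as many copies. That could lower the nominal twentyfold and tenfold values to roughly tenfold and fivefold, but it affects all six lines alike. The expected pattern holds: αT3-1 will stand about twofold above five similar, clearly active lines.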